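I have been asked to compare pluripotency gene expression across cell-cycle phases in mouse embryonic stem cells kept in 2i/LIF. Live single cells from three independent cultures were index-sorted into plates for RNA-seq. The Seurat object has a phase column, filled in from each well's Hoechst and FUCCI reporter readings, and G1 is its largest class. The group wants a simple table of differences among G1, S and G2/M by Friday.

The natural first step is to group cells by the phase column and compare expression, and I think that is right here.

A large G1 class in these cells would worry me if it had come from CellCycleScoring. That function assigns G1 whenever its two expression scores are negative, and its human tumor markers can leave most S-phase mouse stem cells in that category. But this column came from DNA staining and a cell-cycle reporter. Seurat is only storing it. Each G1 cell has positive evidence for its label, so the fallback rule never entered into it.

I will proceed in the ordinary way.

1. I will confirm that plate and well identifiers match between the index files and the count matrix, as I would for any plate experiment.
2. I will remove empty wells, likely doublets and poor libraries using read depth, detected genes and mitochondrial fraction. Then I will count the cells remaining in each phase and culture.
3. I will keep the recorded phases, normalize the counts and plot the pluripotency genes by phase, looking at each culture separately for plate effects.
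4. I will sum raw counts within each culture and phase, giving nine pseudobulk samples. The cultures are my replicates, so the model will include culture as well as phase.
5. I will test the three pairwise phase contrasts with edgeR and report fold changes with adjusted p-values, using a false discovery rate of 0.05. The legend will say how phases were assigned and that expression is relative to each library's total.

Nobody has asked for a fine ordering within S-phase, so I have no reason to sequence DNA from the same cells or derive progression markers. The three measured classes answer the question, and I can make the table from the data already here.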